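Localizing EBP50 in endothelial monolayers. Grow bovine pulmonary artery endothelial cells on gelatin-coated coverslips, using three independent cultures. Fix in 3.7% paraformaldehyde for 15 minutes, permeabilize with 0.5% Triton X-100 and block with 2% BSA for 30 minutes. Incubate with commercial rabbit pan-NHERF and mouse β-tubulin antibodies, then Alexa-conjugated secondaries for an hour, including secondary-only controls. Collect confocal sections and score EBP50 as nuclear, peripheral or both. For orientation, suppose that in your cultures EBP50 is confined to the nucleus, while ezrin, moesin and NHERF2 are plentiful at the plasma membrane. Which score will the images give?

The primary antibody is pan-NHERF. EBP50 is NHERF1, and an antibody that recognizes the family will also bind its close relative NHERF2. The same anti-rabbit secondary then reports both proteins in a single channel.

This would matter little if NHERF2 were scarce or lay in the same compartment as EBP50. Here it is plentiful at the plasma membrane, exactly where peripheral EBP50 would be scored. Expect nuclear staining from EBP50 and edge staining from NHERF2, giving a score of "both" although EBP50 is only nuclear. The error would be easy to believe, since EBP50 is known to bind ezrin and moesin, which also sit at the membrane. Secondary-only controls will look clean because the extra signal comes from the primary, and all three cultures will reproduce it.

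Use an EBP50-specific antibody that recognizes the bovine protein, confirm that its signal falls after EBP50 knockdown, and stain NHERF2 separately. With that reagent, these cultures should score as nuclear. Report any images taken with the pan antibody as total NHERF staining.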